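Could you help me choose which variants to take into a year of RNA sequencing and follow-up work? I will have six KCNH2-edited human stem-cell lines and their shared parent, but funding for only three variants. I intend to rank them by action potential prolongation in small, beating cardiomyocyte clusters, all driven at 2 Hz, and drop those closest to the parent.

Pacing can leave a real duration difference undetected in small clusters, and at 2 Hz those with the longest action potentials can stop following. The hidden difference is established for immature N996I clusters with alternative K897T placements in one background, which is reason to check your variants.

Start with unstimulated beats, without holding current, measuring duration, take-off voltage and upstroke velocity. Compare each line with the parent at overlapping cycle lengths. Follow with 1 Hz pacing, reporting each line's captured fraction. Choose your three using both comparisons, keeping variants prolonged only spontaneously in contention.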